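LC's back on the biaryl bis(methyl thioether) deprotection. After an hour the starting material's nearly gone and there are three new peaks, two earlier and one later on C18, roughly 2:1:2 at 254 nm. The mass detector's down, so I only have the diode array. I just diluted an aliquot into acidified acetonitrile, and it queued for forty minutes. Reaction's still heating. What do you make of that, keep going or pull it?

Keep going for now and run a fresh, reduced aliquot, unless your sulfurs are 2,2′ and you're using hot thiolate. In that case, cool it under nitrogen while you check, because the late peak may be the dibenzothiophene, formed by irreversible loss of one sulfur.

My best guess otherwise is that the earliest peak is the dithiol, the next is the singly deprotected intermediate, and the late one is a disulfide, quite possibly formed during sampling or in the queue. If your ratio is in elution order, you may be most of the way there, although the responses at 254 nm will differ. Losing starting material only shows that the first methyl is off, and the second is slower.

Take a new aliquot and split it. Quench half into degassed, acidified acetonitrile and inject immediately. Treat the other half with excess TCEP in aqueous acetonitrile, buffered around pH 5 to 7, for 10 to 15 minutes, then acidify and inject. Reinject the old vial afterwards if there's room.

If the late peak collapses into the earliest with TCEP, it is oxidised product and counts as conversion. If it feeds the middle peak, it is a disulfide of the intermediate, which still needs cleaving. If it is already much smaller in the immediate injection, the oxidation happened in the vial. Otherwise, check your nitrogen supply. The diode array can help too: if the sulfurs are 2,2′, a cyclic disulfide should absorb further towards the visible than the open compounds. So can a dibenzothiophene, so rely on TCEP to distinguish them.

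A late peak that survives reduction could also be an alkyl aryl sulfide from substitution, or something derived from the reagent, so compare a reagent blank. If it is substrate-derived and growing, pull the reaction. For a dibenzothiophene, check the crude NMR for downfield bay protons, typically above 8 ppm, and later confirm a mass 62 below starting material. If present, try a cooler, shorter run.

Otherwise, continue heating, sample hourly and stop when the intermediate is down to a few percent in the reduced sample. If it stalls across two samples, add fresh reagent rather than just heating longer. Cool and acidify under nitrogen, and reduce any disulfide in the crude before purifying.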